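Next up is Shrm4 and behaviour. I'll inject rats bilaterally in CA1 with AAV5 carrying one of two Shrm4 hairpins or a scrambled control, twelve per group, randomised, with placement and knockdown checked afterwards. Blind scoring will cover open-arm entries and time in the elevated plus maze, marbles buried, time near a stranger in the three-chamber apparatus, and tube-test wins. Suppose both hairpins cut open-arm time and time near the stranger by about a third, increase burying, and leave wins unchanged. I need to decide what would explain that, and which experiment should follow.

I picture the rat being carried from its cage, waiting, then facing an exposed arm or a stranger. If it is more apprehensive, it will avoid both and may dig more. Agreement between two hairpins makes Shrm4 loss the likely cause.

Could it simply move differently? A rat sluggish enough to lose a third of its exploration should also bury less. Hyperactivity could cover marbles and shorten social visits, but would not readily favour closed arms. Movement alone therefore fits poorly, although unchanged tube-test wins cannot exclude a contribution.

I also wonder what state it arrives in. Disturbing CA1 synapses could cause subtle seizures, whose aftermath alters behaviour. However, post-seizure lethargy should likewise suppress digging, so I rank that lower.

My reading is increased anxiety-like behaviour with reduced social approach, possibly secondary to that anxiety, and no detected change in dominance. I would confirm normal movement from closed-arm entries, chamber crossings and open-field distance. Then I would record from transduced CA1 neurons, measuring excitability, synaptic inhibition and baclofen-evoked GABAB currents, to test whether weakened inhibition underlies the behaviour, adding video-EEG if they prove hyperexcitable.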